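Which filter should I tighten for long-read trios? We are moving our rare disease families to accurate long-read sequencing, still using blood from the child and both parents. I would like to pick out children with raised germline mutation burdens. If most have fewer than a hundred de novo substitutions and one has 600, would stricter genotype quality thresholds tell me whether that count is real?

Most people tighten quality thresholds first, but accurate reads cannot restore an allele missing from a parent's blood. Regional loss there makes inherited variants look new. This is established in short-read blood trios, and your design makes the same assumption about blood, so check without presuming the same frequency.

Plot the 600 calls by position. Within any cluster, look for a lowered heterozygous-to-homozygous ratio and faint alternate reads in one parent. If clustering and loss coincide, the calls are probably inherited. Exclude such trios and poor-quality ones, then refit your parental-age model and select children from that fit.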